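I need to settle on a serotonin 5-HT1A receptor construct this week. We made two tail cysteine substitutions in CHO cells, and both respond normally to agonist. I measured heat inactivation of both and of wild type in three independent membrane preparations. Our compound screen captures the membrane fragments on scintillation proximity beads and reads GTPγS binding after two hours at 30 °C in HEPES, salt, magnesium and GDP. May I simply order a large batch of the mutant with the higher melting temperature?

Yes, provided its advantage is larger than the variation among your preparations. Membrane rankings can mislead when a receptor is headed for purification in detergent, where losing a palmitoylation site may carry a penalty that the bilayer concealed. Your beads capture membrane fragments, so the receptor stays in the environment in which you ranked it.

For each preparation, subtract basal from agonist-stimulated counts, express the difference as a fraction of the unheated sample, and fit the midpoint. Average the three midpoints for each construct and take the higher mutant. If the two are indistinguishable, use the one with the larger agonist response over basal, as that will make hits easier to see.

Before ordering, leave some of its membranes in screening buffer at 30 °C for two hours, plus however long plates wait for the counter. Compare their agonist response with that of freshly thawed material. If the signal window remains adequate, place the order. This decision requires neither detergent stability measurements nor a map of acylation sites.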